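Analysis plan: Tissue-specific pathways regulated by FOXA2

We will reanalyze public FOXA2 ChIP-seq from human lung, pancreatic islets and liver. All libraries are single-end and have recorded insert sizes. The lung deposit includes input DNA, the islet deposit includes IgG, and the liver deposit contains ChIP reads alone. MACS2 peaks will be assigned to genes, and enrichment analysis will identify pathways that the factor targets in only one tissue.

Control type differs with tissue in these data, so a peak-calling effect could pass for biology. MACS2 draws local background from any control supplied, and a sparse one can inflate a peak list severalfold, creating false tissue-specific targets.

The starting analysis will therefore omit controls for all samples and use `--nomodel`, `--extsize` set to the recorded insert size, `-q 0.05`, `-g 2.7e9` and blacklist filtering. Lung and islets will also be called with their controls under otherwise identical settings. Sensitivity runs will use `-q 0.01` and `-g 2.45e9`.

Shared and run-specific peaks will be scored separately for summit-to-flank ChIP coverage and for forkhead motif frequency relative to matched random regions. Flat, motif-poor additions will be rejected. Convincing additions will enter a secondary analysis, since omitting controls is not established as generally better. Sites with obvious control pileups will be masked in all tissues.

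We will confirm established targets before gene assignment, report all peak counts, and flag any pathway whose tissue specificity depends on the control.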